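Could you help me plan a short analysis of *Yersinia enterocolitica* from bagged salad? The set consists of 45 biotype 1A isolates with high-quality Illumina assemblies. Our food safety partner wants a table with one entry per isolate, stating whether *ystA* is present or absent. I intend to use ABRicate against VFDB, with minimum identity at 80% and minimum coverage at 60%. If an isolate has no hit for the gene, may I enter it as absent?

Yes, you may. The negatives to distrust from this screen are those for *ail*, which it misses in carriers from biotypes 2/3, 4 and 5. Your table concerns only *ystA*, which it finds consistently in *Y. enterocolitica* that carry it. Your assemblies are good, and biotype 1A typically lacks this gene, so the ordinary reading holds.

1. Match each assembly file to its isolate identifier, and keep your existing quality summary with the analysis. This lets your partner trace each entry to a genome.

2. Note the ABRicate version with `abricate --version` and the installed database date with `abricate --list`.

3. Run `abricate --db vfdb --minid 80 --mincov 60 isolate.fasta > isolate.tab` for each assembly, using its own file name.

4. Confirm that all 45 jobs finished, then combine the reports with `abricate --summary`. The summary only has columns for genes found at least once, so there will be no *ystA* column if none of the isolates has a hit.

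5. Read the gene names exactly. Biotype 1A commonly carries the related gene *ystB*, which should not be counted as *ystA*.

6. Look at identity and coverage for any *ystA* hit, as you would for any unexpected finding. A strong, full-length match can go straight into the table as present.

7. Enter absent for every isolate whose completed run has no *ystA* hit.

8. Add a methods sentence giving the program, its version, the database date and both thresholds.

There is no need for an additional annotation stage to answer this question. Run the screen as you proposed and send your partner the resulting table.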